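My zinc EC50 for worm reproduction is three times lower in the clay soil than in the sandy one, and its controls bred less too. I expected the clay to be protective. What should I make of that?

Check pH first. It often controls zinc availability more strongly than texture does, so an acid clay can easily be less protective than a neutral sand. Acidity could also explain the poorer breeding.

I would consider these in order:

- The clay has more available zinc. Measure pH and zinc in 0.01 M calcium chloride extracts across the doses, as zinc salts acidify soil. Compare organic matter and cation exchange capacity too, since kaolinitic clays bind little.
- The worms were already stressed. Clay holds water tightly, so it can be too dry for good breeding even at 60% of holding capacity, and it turns airless when smeared. Try untreated clay at your current moisture and at about 70 and 80%, adding the last water without stirring.
- Exposure was misjudged. Clay is hard to spike evenly, so measure total zinc in several subsamples.
- The estimate is imprecise. Low, variable control counts destabilise an EC50, so compare confidence intervals and check for at least 30 juveniles per control, with a coefficient of variation within 30%.

The quickest way to distinguish them is to replot both curves against extractable zinc. If they converge, availability explains it and the result is real. If the clay remains more toxic, suspect added stress and repeat with both soils at the same suction, about −40 hPa (pF 1.6), with a limed series if the clay is acid. Should the controls still fail, report that soil's EC50 as provisional and try enchytraeids or springtails.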